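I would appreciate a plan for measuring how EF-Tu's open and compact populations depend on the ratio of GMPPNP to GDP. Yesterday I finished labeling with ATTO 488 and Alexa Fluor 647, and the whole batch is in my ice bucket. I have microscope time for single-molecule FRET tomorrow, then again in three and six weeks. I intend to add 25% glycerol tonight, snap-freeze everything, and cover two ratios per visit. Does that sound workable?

Keep tomorrow's portion on ice, protected from light, and freeze only the surplus. Despite glycerol and rapid cooling, thawed EF-Tu sometimes gains a population at E = 0.9–1, which would masquerade as compact protein and distort your titration.

Tomorrow, record replicate GDP-only histograms as your never-frozen reference. Label a small new batch just before each later visit. Nobody can yet predict which frozen tubes will be affected, so test each backup you use with GDP. Replace it with newly labeled protein if its share above 0.9 exceeds the reference by more than your replicate scatter.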